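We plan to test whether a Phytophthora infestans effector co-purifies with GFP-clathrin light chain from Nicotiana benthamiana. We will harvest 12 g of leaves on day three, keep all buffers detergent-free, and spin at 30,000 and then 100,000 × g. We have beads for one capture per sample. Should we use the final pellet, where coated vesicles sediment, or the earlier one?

Dissolving the membranes would be most people's fear, but you have left out detergent.

Your choice does let one fraction speak for the whole extract. When a target exists in forms that separate differently, the expected fraction can miss the form that matters. Proteoglycans purified by their charged sugar chains, for example, leave behind cleaved ends that lack those chains.

Your spins sort by size, and plant clathrin persists on early endosomes, which are larger than free vesicles. Taking only the final pellet could make a real association look absent.

Use the 30,000 × g pellet. In this system effectors co-purify strongly from it and weakly at best from the faster one, probably because of those larger compartments. Crude blots won't reveal the difference, since both pellets contain bait and effector. The evidence covers few effectors, so when you have more beads, capture both pellets separately and compare eluates from equal amounts of tissue.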